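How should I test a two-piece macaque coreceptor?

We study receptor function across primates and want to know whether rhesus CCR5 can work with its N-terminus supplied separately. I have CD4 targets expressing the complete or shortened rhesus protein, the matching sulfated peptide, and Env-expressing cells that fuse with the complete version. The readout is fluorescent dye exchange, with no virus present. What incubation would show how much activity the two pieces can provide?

Keep the peptide with the cells throughout a preincubation that is just cool enough to stop fusion, and only then warm them. With human CCR5, the bottleneck appears to be engagement of the shortened receptor, which depends on bound peptide. Cooling without peptide therefore buys no progress, and starting at 37°C probably lets Env expire before the complex forms.

Determine the warmest arrest temperature separately for each rhesus construct, including peptide with the shortened one. The human values, about 27°C for shortened and 18°C for complete, are only starting guesses. Sharing the colder setting risks poor engagement.

Mix the cells in 200 μM peptide, hold for two hours, and transfer to 37°C for another two in the same medium. Saturating gp41 inhibitor added immediately before transfer should abolish dye exchange if the arrest held.

Let F equal fused cells over the total of fused cells and unfused targets adjoining effectors. Report 100 × [F(shortened plus peptide) − F(shortened alone)]/F(complete), together with receptor densities.

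The benefit may not carry over to rhesus CCR5, so vary the hold length and include wells with no hold or late peptide. Your answer will describe capacity under favorable conditions.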